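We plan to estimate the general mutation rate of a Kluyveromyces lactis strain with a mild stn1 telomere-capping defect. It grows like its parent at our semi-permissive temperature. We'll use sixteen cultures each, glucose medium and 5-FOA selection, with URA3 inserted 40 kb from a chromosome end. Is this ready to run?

Best answer: Your evidence that the strain is well behaved comes from all its cells pooled, and pooling can bury a big change in one fraction. An antibody that binds both singly and doubly phosphorylated protein can likewise give a steady band while one form turns into the other. Your growth rate could conceal a few cells resected right through URA3, whose mutations would make your general estimate too high.

Growing well doesn't guarantee short resection. In one Saccharomyces capping mutant, hypermutable single strands extend beyond 70 kb in a minority, giving roughly fourfold more mutation at 50 kb and no excess by about 90 kb. Your species may differ, so first add reporters near 70 kb and several hundred kilobases inward, in both backgrounds. If the mutant-to-parent ratio falls with distance, report the innermost rate as your general estimate.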